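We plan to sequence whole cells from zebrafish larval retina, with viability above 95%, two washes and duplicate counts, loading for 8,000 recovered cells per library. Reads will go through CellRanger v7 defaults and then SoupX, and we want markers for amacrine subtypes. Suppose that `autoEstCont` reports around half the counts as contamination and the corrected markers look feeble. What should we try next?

**Best answer**

Most people would blame a suspension full of dying cells, but washed cells at that viability make this a poor first guess.

Look instead at the handoff, where one program decides what counts as a sample and the next measures background within whatever it receives. Any blanks admitted by the first consist entirely of background, so they can raise the estimate applied to everything else.

Your blanks would be empty droplets labelled as cells. Their marker counts resemble pure soup, which is probably why including them can mislead SoupX. It would then subtract too much from real amacrine cells and weaken the markers you want.

In fly pupal tissue, CellRanger v7 can call far more cells than expected, and the low-UMI surplus can inflate the estimate severalfold. For retina that is a suspicion, so check whether calls greatly exceed 8,000 and whether a histogram of log UMIs has a separate low peak. If both hold, rerun with `--force-cells=9600`, about 20% above expected recovery. Part of the low peak should survive, and if none does, raise the cap. Set a threshold at each library's own trough and remove the barcodes below it, unless provisional clustering shows that they have distinctive markers. Recluster, and give SoupX the retained cells, their clusters and the complete raw matrix. If the calls were responsible, the estimate should fall and stay steady across nearby caps.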